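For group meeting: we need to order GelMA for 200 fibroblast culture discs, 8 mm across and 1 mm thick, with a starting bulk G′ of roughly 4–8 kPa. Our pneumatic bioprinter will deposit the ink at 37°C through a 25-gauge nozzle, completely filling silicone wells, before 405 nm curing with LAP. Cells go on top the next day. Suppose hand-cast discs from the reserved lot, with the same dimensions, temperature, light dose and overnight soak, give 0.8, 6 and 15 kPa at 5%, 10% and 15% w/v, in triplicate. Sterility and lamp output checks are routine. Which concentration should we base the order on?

Our hand-cast numbers put 10% in the middle of the window, with 5% far too soft and 15% about twice the upper limit. What we have to settle before ordering is whether a printed disc could come out meaningfully different from a cast one made of the same solution.

The strongest candidate is thermal history. GelMA that cools before exposure forms triple helices, and curing that ordered network can give a much stiffer gel than curing the warm liquid. That would matter if we were chilling the ink to make filaments stand up. But we are dispensing at 37°C, and the cast comparison used the same temperature, dimensions and light dose, so we have no built-in difference there. Shear in the 25-gauge nozzle is similarly unconvincing, because at that temperature the ink is a liquid whose chains relax long before the lamp comes on.

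Could printing leave us with seams or pores that lower the modulus? It could in a lattice, but warm ink merges as it fills a well, so our printer is effectively a pipette. Oxygen from the air and the silicone can inhibit curing at the edges and leave a softer skin. However, our specification is bulk G′, and the measured discs were also 1 mm thick, so a large penalty from thinness should already show in the 6 kPa. The overnight soak likewise accounts for swelling up to seeding, and the fibroblasts arrive too late to affect curing or starting stiffness. With the lot reserved, we also keep the same degree of methacrylation.

Each disc holds about 50 µL, so 200 need roughly 10 mL of ink, which is 1 g of GelMA at 10%. Doubling that comfortably covers cartridge dead volume, priming and rejects. We can be quite confident that the cast result will carry over without another trial, so let's base the order on 10% w/v and buy 2 g of the reserved lot.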